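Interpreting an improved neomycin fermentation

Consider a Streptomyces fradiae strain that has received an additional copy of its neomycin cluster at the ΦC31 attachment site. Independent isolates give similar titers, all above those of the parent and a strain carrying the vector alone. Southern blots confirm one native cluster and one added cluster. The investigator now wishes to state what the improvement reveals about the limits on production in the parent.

Such an insertion alters both cluster number and chromosomal context, so these controls cannot establish a dosage limit. Construct a strain lacking the native cluster and carrying one copy at the attachment site. Compare its titer, R, with the vector-only titer, E, and the two-copy titer, D, using several independent clones. The difference R − E measures relocation, and D − R measures the native copy's added contribution. R may equal D, making relocation sufficient, or remain at E, supporting dosage. Published evidence is limited and inconsistent, so test each background directly.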